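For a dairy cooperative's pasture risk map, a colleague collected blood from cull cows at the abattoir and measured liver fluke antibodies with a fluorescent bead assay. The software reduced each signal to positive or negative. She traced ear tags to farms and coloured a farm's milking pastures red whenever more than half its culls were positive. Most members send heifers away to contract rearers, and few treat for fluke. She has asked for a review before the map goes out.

Link every cow to her lifetime grazing and treatment history before assigning her result to any field. A cow exposed at a rearer's and never treated may still hold a few flukes years later, even though most die within two years. Those few can apparently keep a large share of a cohort seropositive. The majority rule therefore offers no protection, and beads cannot date infection any better than an ELISA plate. Some red farms may simply use an infested rearing site.

Relabel them as "source undetermined" and proceed as follows.

1. Record rearing sites, milking pastures, dry-cow fields and flukicide use for each cohort.

2. Recover the numerical fluorescence values and normalise them to a common positive control. Do not borrow ELISA cutoffs.

3. Fill in the ages that culls underrepresent. Before turnout, sample heifers approaching their second summer, first-lactation animals and the oldest cows, then plot signal against age for each farm.

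4. Run coproantigen tests or egg counts on the cows. These demonstrate living flukes without dating them. Weak to moderate antibody signals that fade with age, with rare eggs, suggest lingering heifer infection. Consistently strong signals in old cows, with abundant coproantigen and several shedders, suggest renewed infection.

5. Follow initially seronegative animals on the milking pastures. Bleed them at housing, as antibodies develop in two to four weeks. Collect faeces in winter or spring, as coproantigen needs six to eight weeks and eggs longer still.

Colour a pasture red when those animals seroconvert and other exposures are ruled out, and extend control to cows there. Where only heifers acquire infection, target rearing, and mark the milking pasture as low risk for the seasons observed. Follow bulk milk trends and revisit after wet years.

Evidence for persistence is sparse and gives no dependable percentage to subtract from her counts. The follow-up animals are how she can verify the map.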